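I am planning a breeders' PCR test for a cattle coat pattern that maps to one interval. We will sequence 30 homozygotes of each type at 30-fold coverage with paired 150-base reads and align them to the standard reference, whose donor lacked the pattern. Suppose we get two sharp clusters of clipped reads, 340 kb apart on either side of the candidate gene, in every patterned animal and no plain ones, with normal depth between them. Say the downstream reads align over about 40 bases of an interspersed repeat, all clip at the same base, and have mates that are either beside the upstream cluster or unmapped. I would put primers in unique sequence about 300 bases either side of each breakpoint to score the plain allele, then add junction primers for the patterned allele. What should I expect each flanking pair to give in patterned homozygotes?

What the primers give depends on whether both clusters mark real breaks in the chromosome. Normal depth rules out a deletion or duplication of the 340 kb, and perfect agreement across 60 animals rules out random library chimeras. An inversion would fit both facts, and it would separate the primers of each pair so that neither gave a product.

But do the mates fit an inversion? Fragments would cross a real downstream break from both sides, so some clipped reads should have long matches to unique downstream sequence, and some should have mates nearby. Yours match only about 40 bases of a repeat, and their mates are upstream or unmapped. Nothing ties those molecules to the downstream location except a short sequence that occurs in many places.

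Suppose instead that patterned animals carry an insertion at the upstream site, containing a relative of that repeat. The reference donor was plain, so the aligner would have nowhere correct to put the inserted sequence. It would place some reads on the best available match, here 340 kb away, and clip them all at the base where the resemblance ends. Mates in flanking DNA would map beside the upstream cluster, while mates deeper in the insertion could go unmapped. Both clusters would track the pattern perfectly because one event produces them. This explains the evidence that an inversion leaves awkward, and it means the downstream site is intact. Using that site to score the plain allele would make patterned homozygotes look like carriers of it.

I would therefore expect the downstream pair to give the ordinary band of about 600 bases in patterned homozygotes. The upstream pair should give a longer product or, if the insertion runs to several kilobases, nothing under routine cycling. I am fairly confident of this, although the reads do not establish the insertion's length. Before designing junction primers, run long-range PCR across the upstream site in a patterned homozygote and sequence the product, then build the test on that site.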